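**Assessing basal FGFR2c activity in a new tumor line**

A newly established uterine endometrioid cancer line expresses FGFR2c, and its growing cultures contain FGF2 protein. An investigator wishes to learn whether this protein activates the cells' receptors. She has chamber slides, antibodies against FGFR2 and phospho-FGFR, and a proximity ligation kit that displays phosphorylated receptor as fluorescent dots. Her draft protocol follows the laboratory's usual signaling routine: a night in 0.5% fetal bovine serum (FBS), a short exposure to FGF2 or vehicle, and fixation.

The principal test belongs in ordinary 10% FBS, with starvation run beside it and endogenous FGF2 measured in each. Serum withdrawal lowers background, but it can also suppress production of the ligand under investigation. Recombinant FGF2 bypasses that production, so a convincing positive control can accompany a false negative.

**Culture.** Allow roughly 48 hours in complete medium to reach 60–70% confluence. After washing, incubate matched slides for 16 hours in fresh 10% or 0.5% FBS. Each condition needs four treatments during its last half hour: vehicle, FGF2 (10 ng/mL) with vehicle, the FGFR inhibitor infigratinib (300 nM), and both agents. Supply heparan sulfate (5 µg/mL) throughout as a cofactor.

Extra full-serum chambers receive neutralizing anti-FGF2 or matched IgG overnight. The starting dose of 25 µg/mL derives from organoid growth assays and needs titration. The ligation probes must not recognize this antibody's host species.

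**Measurement.** Fix for 30 minutes in 4% paraformaldehyde and perform the assay, including controls with each primary antibody alone. Divide dots by nuclei. At both serum concentrations, immunostain for FGF2 in chambers given no ligand.

**Interpretation.** Abundant inhibitor-sensitive dots in FGF2-positive cells suggest autocrine activation, which may already be near its ceiling. When starvation diminishes both staining and dots, and added FGF2 brings the dots back, it has probably interrupted the loop. A starved negative is credible only where ligand expression survives.

Because serum can itself stimulate receptors, confirm that the signal remains after washing and 30 minutes in low serum. Neutralization then identifies the ligand, while FGF2 knockdown shows whether the cells provide it.

**Scope.** Support for this masking effect is limited to a single endometrial line. Findings elsewhere vary, and some FGF loops in other cell types continue without serum. Compare both conditions in every new line before adopting either.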